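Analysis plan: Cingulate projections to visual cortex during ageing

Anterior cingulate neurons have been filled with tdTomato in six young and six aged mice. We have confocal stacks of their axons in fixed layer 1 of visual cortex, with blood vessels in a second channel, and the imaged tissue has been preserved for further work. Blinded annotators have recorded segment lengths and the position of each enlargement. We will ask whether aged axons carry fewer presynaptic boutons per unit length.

The varicosity count N divided by axon length L will be reported as raw varicosity density. It cannot settle our question, because an enlargement may be hollow or contain only mitochondria, and a synapse may form without an enlargement. Neither blinding nor a minimum diameter removes these errors.

Published evidence is limited and mixed, with pathway and method still unseparated as explanations. We will therefore calibrate our own axons in each age group.

1. We will acquire volume electron microscopy (EM) of the imaged tissue, spanning at least 40–50 µm in each dimension.
2. Vessel branch points will anchor an affine registration between the datasets.
3. We will trace the EM axons crossing a 5 µm box at each labelled axon's predicted position, rejecting those that depart more than 5 µm from its course. One candidate should usually remain after about 40 µm, although parallel bundles will probably take longer.
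4. Independently marked varicosities will confirm each match and then serve as landmarks for neighbouring axons.
5. Optical tracings will be checked against EM, since tracing mistakes can be common even with sparse labelling.
6. Every optically marked varicosity on these axons will be scored for synaptic specializations, giving the synaptic fraction p. We will also search the intervening shafts to obtain s, the fraction of all presynaptic sites detected optically.

The primary outcome will be bouton density, **p × N / (s × L)**. Its interval will combine uncertainty in both fractions with sampling error obtained by resampling mice. The calibration will apply only to this pathway, fixation and scoring rule.

Should EM fail, we will present raw density with a labelled sensitivity range. Assuming p from 0.5 to 1 and s from 0.7 to 1 gives 0.5 to about 1.4 times the raw value. These assumptions will vary separately for each age group, and any age difference that disappears within them will be described as unresolved.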